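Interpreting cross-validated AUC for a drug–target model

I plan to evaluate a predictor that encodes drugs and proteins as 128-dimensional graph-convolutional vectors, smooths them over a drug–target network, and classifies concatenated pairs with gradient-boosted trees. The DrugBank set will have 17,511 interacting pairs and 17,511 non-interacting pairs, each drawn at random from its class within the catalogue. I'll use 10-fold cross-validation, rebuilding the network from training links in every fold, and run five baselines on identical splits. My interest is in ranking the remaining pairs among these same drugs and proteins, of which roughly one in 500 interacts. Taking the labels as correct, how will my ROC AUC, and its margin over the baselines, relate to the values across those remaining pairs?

The obvious difference between your benchmark and the remaining pairs is class balance, 1:1 against about 1:500. However, ROC AUC is the probability that a random interacting pair outscores a random non-interacting one. Multiplying the negatives by 500 leaves that probability unchanged, provided they come from the same distribution, as your random sampling ensures. The same holds for each baseline, and therefore for your margin. With 17,511 pairs per class, sampling error is only roughly 0.002 at an AUC near 0.9.

Network smoothing could leak test links, but you rebuild the network in every fold. Well-connected drugs and proteins may make prediction easier, but that advantage carries over to randomly withheld pairs among the same entities. Each fold also uses only 90% of the training links, so a final model trained on all of them may do slightly better.

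You should expect both the AUC and its margin over the baselines to carry over to the remaining pairs, within sampling error and with perhaps slight pessimism in the absolute AUC. What will fall is precision. For illustration, 80% sensitivity at a 5% false-positive rate gives about 94% precision in your benchmark but only about 3% at one in 500. If you intend to test only the top candidates, also report precision at that depth using the real prevalence.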